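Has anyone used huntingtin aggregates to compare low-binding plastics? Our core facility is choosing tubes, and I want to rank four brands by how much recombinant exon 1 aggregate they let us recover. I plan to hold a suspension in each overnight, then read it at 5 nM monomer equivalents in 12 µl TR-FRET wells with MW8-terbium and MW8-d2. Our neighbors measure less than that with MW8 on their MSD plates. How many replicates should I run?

Replicates will not rescue 5 nM, because every brand will probably look like buffer. Your neighbors get picomolar sensitivity from a washed electrochemiluminescence assay. In TR-FRET, the same pair needs roughly 40 nM and covers about two log units. Aim for 500 nM final, with 2 ng MW8-terbium and 20 ng MW8-d2 per 12 µl. That threshold varies between setups, so check with a twofold series that your lowest expected recovery stays several times above it. If you need to know about losses from dilute suspensions specifically, borrow their MSD assay.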